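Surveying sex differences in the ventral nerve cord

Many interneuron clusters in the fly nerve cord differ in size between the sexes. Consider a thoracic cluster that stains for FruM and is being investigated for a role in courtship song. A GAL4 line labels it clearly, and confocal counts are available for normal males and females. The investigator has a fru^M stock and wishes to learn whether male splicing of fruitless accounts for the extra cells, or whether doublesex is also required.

A sufficiency test depends on both alleles at the locus. The convenient single cross yields fru^M/+ females, which can understate what FruM does. In the brain, their male-specific Tk-GAL4 neurons are only partly specified, whereas fru^M over the fru^4-40 deficiency supplies the whole set. Each genotype has one FruM-producing copy, so equal dosage is no assurance of equal anatomy. This effect is established for only that class, and a thoracic cluster needs its own pilot with both genotypes.

Introduce fru^4-40 into the reporter stock and make fru^M/fru^4-40 females the test group. Score heterozygous and normal females separately. Add wild-type, +/fru^4-40 and fru^M/fru^4-40 males as references, and fru^F/fru^4-40 males to test necessity. Choose labeling transgenes outside fru, because the hypomorphic fru^FLP insertion substitutes for neither a wild-type allele nor the deficiency.

Compare cells per side across genotypes. If a deficit in heterozygotes disappears over the deficiency, the allele combination explains it. If it persists, a doublesex contribution becomes more plausible and should be tested directly.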